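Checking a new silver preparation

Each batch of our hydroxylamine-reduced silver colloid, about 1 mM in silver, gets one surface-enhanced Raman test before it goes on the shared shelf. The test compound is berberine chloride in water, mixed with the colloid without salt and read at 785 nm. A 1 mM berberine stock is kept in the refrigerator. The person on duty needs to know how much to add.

1. Dilute the stock to 20 µM, add 50 µL to 950 µL of colloid and measure immediately. Berberine controls the aggregation, and its signal peaks sharply near this final 1 µM.
2. Do not dose for saturation. Expect severalfold less signal at 10-100 µM, and none at 0.1 µM.
3. If the result is weak, try neighbouring doses in fresh colloid, lower first, because the optimum is approximate.
4. Favour the dose with the strongest extinction near 700 nm. Visible aggregation also occurs with overdoses, and monolayer estimates are too uncertain to locate the peak.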